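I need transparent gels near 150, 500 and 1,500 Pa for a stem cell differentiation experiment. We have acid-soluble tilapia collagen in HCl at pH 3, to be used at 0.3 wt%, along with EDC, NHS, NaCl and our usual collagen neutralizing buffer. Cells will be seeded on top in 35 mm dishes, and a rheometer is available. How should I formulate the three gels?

You want to control one property with two cooperating reagents, so you have both a proportion and an amount to choose. It is tempting to take the proportion from habit and adjust only the amount, but the proportion can decide whether those adjustments behave predictably.

For EDC and NHS, habit suggests an NHS:EDC ratio of 0.5–1. In your collagen, those ratios make stiffness depart from linearity, so a dose estimated for 500 Pa could miss on either side. That is an empirical fact without an established explanation.

Use a ratio of 0.1 throughout. Start with final EDC concentrations of 22, 37 and 100 mM, paired with 2.2, 3.7 and 10 mM NHS. Stiffness rises steadily across this interval and then flattens without falling. Don't go down to 10 mM EDC, which is too little for a stable gel. Leave the neutralizing buffer on the shelf, since it promotes fibrils that cloud the gel.

Prepare the crosslinkers in water with the same NaCl for every gel. Chill both solutions, combine, shake about 20 times and spin for one minute at 1,000 rpm and 4 °C. Promptly pour 2 mL per dish, leave overnight at 25 °C, and wash six times in PBS for 40 minutes each. Check the moduli, especially the interpolated middle recipe, and coat with vitronectin before seeding.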